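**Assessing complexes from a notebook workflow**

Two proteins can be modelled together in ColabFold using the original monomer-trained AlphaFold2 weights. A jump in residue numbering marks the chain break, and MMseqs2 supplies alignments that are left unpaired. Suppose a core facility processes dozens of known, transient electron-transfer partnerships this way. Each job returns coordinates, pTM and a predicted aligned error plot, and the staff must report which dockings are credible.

The notebook uses the same underlying network, so its confidence scores have the same limitation. Interface PAE, interface pLDDT and pTM are all informative, yet interaction energy tends to discriminate better between near-native and incorrect poses. The likely reason is that this network often leaves misdocked partners scarcely touching, with little favourable energy between them.

Export all coordinates and apply Rosetta FastRelax, constraining both backbone and side chains to their original positions and disabling ramping. This relieves clashes while preserving the pose. Score the products with InterfaceAnalyzer and REF15, then order the pooled models by cross-interface energy. Report values near −16 Rosetta units or lower as probably correct, citing high confidence as additional support.

Agreement between laboratories is incomplete, and small interfaces may need a different threshold. A facility should compare energy with confidence on solved electron-transfer complexes and calibrate accordingly. It should also record which weights each job used, because the advantage is untested for AlphaFold-Multimer, where ipTM above about 0.75 offers only a tentative guide.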